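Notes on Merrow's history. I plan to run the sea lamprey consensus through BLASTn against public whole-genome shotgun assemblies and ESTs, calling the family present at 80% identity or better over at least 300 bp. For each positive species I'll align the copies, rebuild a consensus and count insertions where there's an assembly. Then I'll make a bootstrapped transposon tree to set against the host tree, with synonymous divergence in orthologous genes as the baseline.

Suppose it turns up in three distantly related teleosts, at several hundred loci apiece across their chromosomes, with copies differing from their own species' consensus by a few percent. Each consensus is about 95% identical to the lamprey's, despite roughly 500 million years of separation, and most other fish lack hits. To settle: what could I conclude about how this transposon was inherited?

The telling detail is several hundred loci per species, with copies a few percent from their own consensus. Near-identical database hits can come from stray DNA, which would matter if I had only a few ESTs or isolated short contigs. But contamination would not plausibly place hundreds of diverged copies within host chromosomes in three separate assemblies. These are resident families that amplified in those genomes.

That leaves the 95% identity to explain. Over roughly 500 million years, synonymous sites in host orthologues should be at or near saturation. Selection on a transposase could preserve its protein sequence, but would not hold the DNA to 5% divergence. Vertical descent would also require many independent losses to account for all the fish without hits.

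I could conclude that Merrow moved horizontally, long after these lineages split, and probably entered the three teleost lineages separately. Its tree should have branches far too short for the host history, and may also conflict in topology. The direction of transfer and any vector would remain open.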